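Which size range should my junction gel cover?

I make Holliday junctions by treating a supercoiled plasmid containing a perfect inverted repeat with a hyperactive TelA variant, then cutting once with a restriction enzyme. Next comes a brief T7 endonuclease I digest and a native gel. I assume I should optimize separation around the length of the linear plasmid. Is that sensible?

Cover smaller sizes too, because most of the product will probably be individual arms. Your assumption follows from cleavage of two opposing strands, but these junctions behave as if all four get cut, even in mild digests. Fragments average half the textbook length.

Measure from the repeat's centre to each end of the linearized plasmid, and call those distances a and b. Expect your main bands there, with the shorter one fainter. Leave room for weaker bands at a + b, 2a and 2b. Making the centre asymmetric will not reliably strengthen them.

Digest each slow species after purifying it, or residual substrate will mask a + b. Include junction without nuclease, since normal TelA resolution gives a and b too, and nuclease-treated unreacted linear DNA to check for cutting at the site. With clean controls, conversion to single arms is consistent with a real junction.

This pattern rests on qualitative gels from one lab, and overdigestion has not been excluded. Try less enzyme and several time points to check yours.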